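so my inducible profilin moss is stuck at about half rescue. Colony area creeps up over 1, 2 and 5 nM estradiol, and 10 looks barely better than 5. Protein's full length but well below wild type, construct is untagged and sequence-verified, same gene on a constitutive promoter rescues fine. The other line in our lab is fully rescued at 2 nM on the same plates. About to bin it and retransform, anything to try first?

Try 1 µM before you bin it. This line may have a low expression ceiling, set by copy number, integration or partial silencing, but 10 nM is too low to tell, since some lines level off near 1 nM while others keep responding up to about 1 µM. Your controls already clear the protein and the plates.

1. Plate equal, small pieces of week-old protonema on 0, 10, 100 and 1,000 nM with matched solvent. Include the good line, plus wild type to reveal any effect of the dose itself. Blot at two to three days and measure area at seven. If protein and growth recover, titrate between those doses and use the lowest that rescues fully. If both stay flat, the ceiling is real.

2. Look at individual plants on those plates. Uniformly intermediate growth fits weak expression, whereas a mix of rescued and stunted plants or sectors suggests a mixed line or patchy silencing. In that case, regenerate single protoplasts on selection with estradiol and retest a few clones. Drop the line if the patchiness returns.

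3. If you want to know why it plateaus, compare activator and profilin transcripts between the two lines by qPCR. Low activator points to a silenced or damaged driver, while normal activator with low profilin points to the responding cassette. Either means retransforming, so this is optional.

I'd prepare DNA and tissue while the dose test runs, so it costs you no time. If 1 µM doesn't help, retransform, ideally into the same locus as the good line. Keep 10 to 20 stable transformants, check both integration junctions, and screen at 0, 2, 20 and 1,000 nM. Choose two or three that are properly mutant without hormone and reach wild-type protein levels with it.

Keep a plate of this one regardless, because a reproducible half rescue is a useful partial loss of function for relating profilin level to growth.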